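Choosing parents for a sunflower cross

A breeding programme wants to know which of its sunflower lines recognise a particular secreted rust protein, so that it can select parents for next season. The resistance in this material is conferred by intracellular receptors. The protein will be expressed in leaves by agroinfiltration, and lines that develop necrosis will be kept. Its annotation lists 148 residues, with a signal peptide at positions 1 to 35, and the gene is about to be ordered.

Order the entire spliced coding sequence. A predicted signal peptide longer than about 30 residues may include part of the functional protein, and cutting just four residues too far can abolish recognition, so useful parents would be discarded. Full length alone is also unsafe, because some effectors work only after trimming. Use PCR to make versions lacking 0, 20, 25, 30 and 35 residues, each with a start codon, in one vector. Compare them on known resistant and susceptible lines, then screen the parents with a version that reproducibly causes necrosis only in resistant plants.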